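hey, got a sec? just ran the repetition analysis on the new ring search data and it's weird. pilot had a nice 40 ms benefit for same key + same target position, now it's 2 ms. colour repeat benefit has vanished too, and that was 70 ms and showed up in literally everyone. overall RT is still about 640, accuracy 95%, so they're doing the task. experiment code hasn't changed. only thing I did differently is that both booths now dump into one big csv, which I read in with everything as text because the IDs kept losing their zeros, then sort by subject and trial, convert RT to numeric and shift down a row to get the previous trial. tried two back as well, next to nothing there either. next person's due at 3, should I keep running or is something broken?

Keep running. This looks like the sort scrambling trial order, which leaves mean RT and accuracy intact. My bet is that trial numbers restart each block, so sorting by subject and trial puts all the trial 1s together, and your "previous trial" comes from another block.

Trial is also still text, so it sorts 1, 10, 100, 101. That needs fixing, but alone it leaves most neighbours intact and should only dilute the effects. The other candidate is both booths using the same subject IDs and interleaving two people, though then two back should have recovered the effect.

Print the first 30 sorted rows with booth, subject, block and trial, and you'll see which it is. Keep IDs as text, make block and trial numeric, sort by booth, subject, block and trial, then shift within each person's block before dropping any errors. Check that the previous trial number always equals the current one minus one. If there's no block column, use timestamps or the original row order within each booth and subject.

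Before 3, try that on one person and look for the colour benefit. If it's still missing, run the pilot through the same script and check the raw csv for missing or overwritten rows. Back it up now, and save a separate file per session from here on.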